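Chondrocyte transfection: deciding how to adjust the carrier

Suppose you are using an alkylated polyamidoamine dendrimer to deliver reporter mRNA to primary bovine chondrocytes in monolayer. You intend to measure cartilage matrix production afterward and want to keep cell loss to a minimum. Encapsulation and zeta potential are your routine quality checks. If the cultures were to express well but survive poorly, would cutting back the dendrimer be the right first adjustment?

Measure particle size before cutting back. With a lipid-modified polycation, less carrier can mean more toxicity. This is established for C14-PEI in adherent lung cancer lines, where a mass ratio of 4 mixed at pH 7.4 gives micron-sized aggregates, lower viability and much stronger expression than ratio 8. Encapsulation is nearly complete and zeta potential is about +40 mV, so routine checks miss it. Your dendrimer and primary cells require a separate assessment.

1. Identify the lowest dendrimer:RNA ratio that binds nearly all the RNA.
2. Prepare that ratio and ratios twofold and fourfold higher, all at the same RNA dose.
3. Measure diameter once complexes have formed and again in chondrocyte medium. These measurements, read beside viability, do most to determine which way to adjust.
4. Measure viability, followed by expression and matrix production. Include medium without cells, untreated cells and cells given matching amounts of dendrimer alone.

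If the lower ratios give larger particles and worse survival, increase the dendrimer. That pattern identifies the problem but does not establish how the cells are injured. Accept a dimmer signal if it meets your needs: doubling C14-PEI cuts brightness roughly eightfold or more, yet nearly all cells still express. Try acidic mixing only afterward. For C14-PEI, mixing at pH 5.4 restores small size and viability too, but with weaker expression still. Do not assume that diluting an aggregated preparation makes it equivalent to a dispersed one.

If all ratios are dispersed, survival falls as dendrimer rises, and dendrimer alone reproduces the loss, reduce the dendrimer.

If all ratios aggregate or all harm the cells, change the mixing conditions or dose and run the series again.

If the lowest ratio stays small, spares the cells and delivers enough, keep it. For the matrix experiments, use the lowest ratio that satisfies all three requirements.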